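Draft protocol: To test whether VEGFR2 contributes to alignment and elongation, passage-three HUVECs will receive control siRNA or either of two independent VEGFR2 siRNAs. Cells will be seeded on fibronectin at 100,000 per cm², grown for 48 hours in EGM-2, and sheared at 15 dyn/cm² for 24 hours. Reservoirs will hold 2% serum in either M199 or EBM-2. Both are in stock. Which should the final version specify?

Comments: Off-target silencing is the usual objection, but the two independent siRNAs already provide a check on it.

The draft treats two background conditions as interchangeable in a test of whether something is required. Normal cells can behave alike in two backgrounds while needing a given protein in only one, so healthy controls give no warning that the choice has decided the outcome.

Here that background is the basal medium. With EBM-2, expect well-aligned cells in every group, and a mistaken general conclusion that VEGFR2 contributes nothing.

Specify M199. VEGFR2 knockdown suppresses alignment and elongation in it, with or without growth supplements, whereas both responses survive in EBM-2 with 2% serum. Shear still phosphorylates the receptor in EBM-2, so activation is no guide to dependence. This difference is unexplained and rests on one laboratory's work. Revise as follows.

1. Keep EGM-2 for the growth period.
2. Four hours before shear, change to M199 with 2% serum and antibiotics.
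3. Add Tie-2 knockdown as a positive control, since Tie-2 is required in both media. Watch for slight detachment of these cells.
4. Measure over 500 VE-cadherin outlines across at least five fields per channel.
5. Before reporting VEGFR2 as dispensable, compare control and knockdown cells in both bases at matched serum, shear and donor.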